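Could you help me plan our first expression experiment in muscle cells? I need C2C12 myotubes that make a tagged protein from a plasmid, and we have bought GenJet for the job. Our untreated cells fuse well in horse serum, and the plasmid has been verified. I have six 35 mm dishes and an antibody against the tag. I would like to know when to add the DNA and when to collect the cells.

Add the DNA to an undisturbed myoblast layer at about 95% confluence, and start differentiation a few hours afterward. Skip the supplier's suspension procedure, which leaves cells fusing poorly and making little protein.

Seed 300,000 cells in each dish about 36 hours ahead. On the day, give 2 µg DNA and 8 µL GenJet 15 minutes at room temperature in 200 µL serum-free DMEM. Exchange the culture medium for a further 200 µL of serum-free DMEM so the cells stay just covered, and add the mixture drop by drop. After 20 minutes at 37°C, top up with 2 mL warm growth medium.

Incubate for 3.5 hours, wash with PBS, and switch to 2 mL differentiation medium. This is DMEM supplemented with 2% horse serum, 1 µM insulin, 25 mM HEPES, and GlutaMAX, nonessential amino acids and antibiotic-antimycotic at 1% each.

Feed daily, check for long myotubes, and collect for blotting on day 7. That timing rests on a single construct, so use your spare dishes to check neighboring days.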